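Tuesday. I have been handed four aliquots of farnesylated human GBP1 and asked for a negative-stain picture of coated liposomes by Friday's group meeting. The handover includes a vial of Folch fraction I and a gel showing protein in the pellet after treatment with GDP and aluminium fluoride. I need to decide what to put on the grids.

My instinct is to use the Folch because it is anionic, but that would probably give me naked vesicles among GBP1 polymers. The gel cannot reassure me, as polymers spin down too. Spiking in PS or PI(4,5)P2 won't fix it. I need brain polar lipid extract, or failing that, 25% cholesterol in the Folch. Not every lab sees the same thing, so I'll keep plain Folch alongside as my own check.

I'll extrude to 100 nm and mix 0.5 mg/ml lipid with 10 µM protein in buffer with magnesium. Activation takes 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes on the bench.

Before making grids, I want FRET from C-terminal Alexa Fluor 488 to 0.5% rhodamine-PE. With 495 nm excitation and direct acceptor emission subtracted, I590/(I590 + I520) should climb on activation.

Then I'll dilute tenfold and stain, including a protein-only reaction. Any 59 nm discs or striped stacks get labelled as polymers. Friday's picture must show a roughly 28 nm fringe hugging vesicles from a FRET-positive sample.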